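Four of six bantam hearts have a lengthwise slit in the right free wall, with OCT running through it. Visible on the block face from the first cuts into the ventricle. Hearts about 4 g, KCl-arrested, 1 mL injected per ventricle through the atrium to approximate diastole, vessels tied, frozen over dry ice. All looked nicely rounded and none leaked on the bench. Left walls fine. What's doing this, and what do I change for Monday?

Most likely you are overfilling the right ventricle. The outside of the heart freezes first, then the OCT inside expands as it freezes. With the vessels tied it has nowhere to go, so it splits the thinnest wall. Even one stroke volume, about 0.75 mL for a 4 g heart, can tear it. A rounded right side suggests it was already stretched, since that cavity should be a crescent.

On Monday, trickle in half the predicted stroke volume, about 0.38 mL per ventricle. Stroke volume in mL is roughly 0.175 × M^1.05, where M is heart mass in grams. The KCl has already relaxed the muscle, so you only need to outline the cavities. Leave the vessels untied and the atria open. Freeze base up, cooling from the apex so the openings freeze last.

A needle nick is less likely, but use a blunt cannula and keep it shallow. Check the existing blocks too: OCT bulging outward through a long slit suggests bursting, while a narrow track at tip depth suggests puncture.

Half is a rule of thumb, so freeze and cut a spare heart or two first. Reduce the fraction if they split, then use the same fraction throughout. If splitting persists, cut the others into 4 to 5 mm transverse rings and embed them flat with OCT in the open cavities. Treat right wall thickness from all six earlier hearts as suspect, because the intact two were probably stretched as well.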